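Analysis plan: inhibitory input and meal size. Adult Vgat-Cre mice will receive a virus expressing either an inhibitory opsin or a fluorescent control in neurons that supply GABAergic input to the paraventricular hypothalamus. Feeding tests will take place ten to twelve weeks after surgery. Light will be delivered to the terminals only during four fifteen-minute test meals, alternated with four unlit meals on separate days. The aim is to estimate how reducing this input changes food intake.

The natural first analysis compares each mouse's lit and unlit meals, and it is appropriate here. Testing this late would be a concern if inhibition had been absent throughout, as after adult γ2 deletion, which can kill neurons by weeks eight to twelve. Here the input is suppressed only for minutes and operates between sessions. The weeks after surgery involve no sustained disinhibition, so serial cell death staining and gene replacement are unnecessary.

We will counterbalance the starting condition and hold time of day and prior fasting constant. Intake will be fitted with a mixed model containing light, virus, their interaction and session number, with a random intercept and light effect for each mouse. The primary estimate will be the light-by-virus interaction with its 95% confidence interval, which accounts for effects of illumination alone.

Slice recordings will confirm that light reduces inhibitory currents. Expression and fiber placement will be scored blind to intake. We will interpret the estimate as the acute effect of reducing this input on meal size.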